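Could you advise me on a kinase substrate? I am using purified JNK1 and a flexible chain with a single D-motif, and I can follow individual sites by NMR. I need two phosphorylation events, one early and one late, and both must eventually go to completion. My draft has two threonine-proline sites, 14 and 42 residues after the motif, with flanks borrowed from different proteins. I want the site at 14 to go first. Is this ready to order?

Change the site at 14 to serine, keep threonine at 42, and give both the same flanks. Your spacing will buy little delay, because across this range JNK1 rates depend mainly on sequence. Serine is faster than threonine, but mismatched flanks can overturn that advantage. Keep both sites downstream, as upstream sites are strongly suppressed and may not finish. Other groups' findings are mixed, so test this in your chain: measure both rates, confirm completion, then exchange only the acceptors and see whether the order flips.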